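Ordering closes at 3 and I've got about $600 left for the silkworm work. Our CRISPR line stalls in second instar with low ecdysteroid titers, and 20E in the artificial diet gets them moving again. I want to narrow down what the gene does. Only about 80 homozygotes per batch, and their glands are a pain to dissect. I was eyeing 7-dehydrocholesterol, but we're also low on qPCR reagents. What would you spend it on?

I'd buy the 7-dehydrocholesterol, plus cholesterol if you have none. Feeding needs no dissections and narrows down the step, whereas qPCR is more useful once you know where to look. A gram of each should leave money for a small master mix.

Split a batch into four groups of 20 on vehicle, cholesterol, 7-dehydrocholesterol and 20E, starting before the stall, and score the furthest instar reached against the 20E group. Go beyond third instar, since extra sterol can buy one molt in flies with a broadly weakened pathway, and silkworms with residual activity might do the same. Sustained rescue by 7-dehydrocholesterol alone among the sterols points to the Neverland step, and by both suggests sterol supply or transport. If only 20E works well, suspect a later step or gland regulation, and run qPCR next.

7-dehydrocholesterol oxidizes readily, so store it frozen and dark, and replace the diet daily. Freeze a few spare mutants and stage-matched siblings for RNA.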